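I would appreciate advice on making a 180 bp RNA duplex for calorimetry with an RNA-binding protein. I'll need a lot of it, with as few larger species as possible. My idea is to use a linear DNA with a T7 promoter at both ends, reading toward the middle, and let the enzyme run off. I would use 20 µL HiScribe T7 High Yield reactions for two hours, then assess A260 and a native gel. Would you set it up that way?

I'd use two target copies with promoters reading outward. Under your one-tube T7 conditions, that delivers about three to seven times the duplex of the inward arrangement. Add terminators too: at 120–400 bp they leave fewer apparent multimers than run-off does, provided you trim with RNase T1.

Clone the copies in the same orientation, with back-to-back T7 promoters between them, separated by 225 bp. Stop each outgoing transcript with a T7, rrnB T1, T7 terminator set. Check that both copies are present and linearize within the backbone.

Incubate 250 fmol per 20 µL for two hours at 37°C. Give it 2 U of TURBO DNase for 20 minutes at 37°C, then trim and purify. Confirm the size on your gel and calculate µg as A260 × 46.52 × dilution factor × mL.

The scientist replies, "Does anyone know why the direction matters so much?"

I can only offer candidates. Opposing polymerases could run into each other, or cleanup could remove strands that are unequal in amount or badly paired. The extra yield doesn't depend on knowing which, so order the two-copy construct.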